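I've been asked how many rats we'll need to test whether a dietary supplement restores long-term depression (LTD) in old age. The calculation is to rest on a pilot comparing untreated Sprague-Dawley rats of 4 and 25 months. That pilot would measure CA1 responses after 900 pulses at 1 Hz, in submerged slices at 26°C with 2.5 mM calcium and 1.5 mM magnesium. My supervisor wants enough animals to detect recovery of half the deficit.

My animal count depends on the size of the deficit, and that depends on how long the slices have been cut. At 1–3 hours I'd get no LTD. At 3–5 hours the aged slices will give half the adult amount or less, and by 5–7 hours they'll have mostly caught up without any supplement.

A pooled pilot would shrink the gap and add variance. Sample size scales with (standard deviation/difference)², so halving the gap alone would quadruple my estimate. Worse, supplemented slices recorded later than controls could look rescued just from waiting.

So the pilot needs dissection logged as zero, every train time noted, and both ages recorded at matched times within 3–5 and 5–7 hours. I'll calculate the gap and the between-rat standard deviation for each window.

I'll size the supplement study to detect half of the 3–5 hour gap, since that's where there is a deficit to restore. Its protocol will match times across all groups and report the 5–7 hour comparison separately.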